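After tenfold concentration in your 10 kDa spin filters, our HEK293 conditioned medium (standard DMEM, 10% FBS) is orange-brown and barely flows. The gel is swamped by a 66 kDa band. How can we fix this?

The 66 kDa band is serum albumin. Tenfold concentration brings you back to roughly neat FBS, which explains the poor flow and the colour, from serum pigments and bound phenol red.

Grow the cells to 70 to 80% confluence, rinse gently twice, and collect for 24 to 48 hours in serum-free, phenol red-free DMEM. If they detach or yield falls, try poly-D-lysine coating or a serum-free HEK293 medium. Spin out debris and filter at 0.22 µm before concentrating.

For existing material, dilute and capture your target by its tag or an antibody. For untagged targets, try ion exchange. A larger cutoff is unlikely to separate albumin cleanly, and many human albumin depletion kits work poorly on BSA.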